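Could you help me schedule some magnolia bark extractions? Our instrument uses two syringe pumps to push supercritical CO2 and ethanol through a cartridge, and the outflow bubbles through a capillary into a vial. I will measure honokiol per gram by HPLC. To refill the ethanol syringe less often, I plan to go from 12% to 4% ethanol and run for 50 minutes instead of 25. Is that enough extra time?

The amount in each vial is the sum of everything the stream has carried out of the bark, usually quickly at first and then more slowly. One total cannot show whether extraction was still progressing when you stopped.

That matters because less ethanol can lower the level at which yield plateaus. It does so for marigold faradiol esters, where doubling a half-hour run adds only about a tenth. Results differ between labs, and some weak extractions nearly catch up, so your bark needs its own curve.

Load equal portions of one batch. Run one at 12% and one at 4%, keeping temperature, pressure and total flow the same. Move the capillary to a fresh vial at 5, 10, 15, 25, 35 and 50 minutes. Assay against honokiol standards and plot the running total per gram.

If the 4% curve is still climbing, weigh its late yield against the added time and solvent. If it has flattened below the 12% yield, expect little from waiting, and return to 12% despite the refills.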